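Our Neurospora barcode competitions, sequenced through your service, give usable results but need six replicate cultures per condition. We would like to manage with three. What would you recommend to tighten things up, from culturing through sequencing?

Start with the cultures, which usually contribute the most noise. Use conidia of the same age, filtered free of hyphae, at around 1,000 viable conidia per strain. Harvest after four to six doublings, since clumping and hyphal fusion increasingly distort Neurospora competitions. Pooling two or three small flasks per replicate also helps.

Grind each entire harvest, use at least 200 genome copies per strain across pooled PCRs, and keep cycles to about 20 to 25. Sequence treatments, controls and time-zero samples together at a few hundred reads per strain.

Before switching, reanalyze your existing data in sets of three and at half depth, and submit duplicate extractions and PCRs from one culture. That shows which step needs attention. You need to roughly halve the variance to keep your present precision, so four replicates may be a sensible intermediate.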